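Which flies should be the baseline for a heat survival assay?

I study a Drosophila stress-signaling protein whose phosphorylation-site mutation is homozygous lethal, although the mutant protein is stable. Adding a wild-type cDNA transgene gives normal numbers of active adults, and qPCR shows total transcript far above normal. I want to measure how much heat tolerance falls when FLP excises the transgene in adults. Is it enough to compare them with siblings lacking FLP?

Those siblings might already be heat sensitive, which would shrink your effect. Reaching adulthood can take much less pathway activity than surviving stress, and extra transcript may barely raise protein. Base the comparison on FLP-negative heterozygous siblings carrying the transgene.

Measure total protein relative to nontransgenic flies. For a ratio R, the homozygotes' wild-type fraction is about (R − 1)/R, assuming mutant protein stays constant. Anything below half is a warning. This caution comes from limited mouse evidence, so heat-test both genotypes, with and without FLP. Accept rescued flies as a baseline only if signaling, damage, and survival match heterozygotes.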